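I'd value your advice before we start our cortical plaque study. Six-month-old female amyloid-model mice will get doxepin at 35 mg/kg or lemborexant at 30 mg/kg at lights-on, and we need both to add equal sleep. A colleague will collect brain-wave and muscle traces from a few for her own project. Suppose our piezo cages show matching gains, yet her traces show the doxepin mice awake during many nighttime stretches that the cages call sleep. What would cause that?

Expect that pattern: with this regimen, piezo exaggerates sleep more for doxepin than for lemborexant, particularly at night. Why is less certain. Sedated mice may lie quietly awake and fool the classifier, or treatment order and recording conditions may explain part of it.

Plan to base your match on EEG/EMG. Record it together with piezo under vehicle and both drugs, in balanced order with washouts. If EEG sleep differs substantially, try adjusting doses first, then recheck. Until the confidence interval excludes a substantial gap, don't dismiss duration as the reason plaques differ.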